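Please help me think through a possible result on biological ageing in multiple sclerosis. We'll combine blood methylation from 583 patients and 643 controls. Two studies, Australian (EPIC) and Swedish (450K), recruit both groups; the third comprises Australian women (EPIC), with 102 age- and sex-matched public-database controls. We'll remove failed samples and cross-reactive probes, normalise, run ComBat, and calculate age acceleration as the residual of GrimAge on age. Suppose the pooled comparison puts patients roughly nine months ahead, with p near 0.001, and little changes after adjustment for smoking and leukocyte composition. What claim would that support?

If this result proved wrong despite clean quality checks, I would look first at the third study. Its patients and controls come from different sources, so disease is inseparable from recruitment, sample handling and laboratory. ComBat by study would leave that offset in place, while ComBat by source couldn't distinguish it from disease. Adjusting for smoking and leukocytes wouldn't expose a technical offset either.

However, those 102 controls are about a sixth of the total, so that comparison probably carries roughly a sixth of the weight. To generate all nine months, it would need an artefact of around four to five years. Your effect and p value imply a standard deviation of roughly four years, so that means a full standard deviation between matched groups after normalisation. An offset of a year or two is more plausible, and it could run in either direction. That would move the pooled estimate by roughly two to four months, enough to affect its size and significance but unlikely to account for all of it.

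Platform and country differences are less worrying. The other two studies each recruit both groups, so their offsets fall on patients and controls alike. Including study in the model prevents unequal case proportions from turning any remaining offset into a disease effect.

The result would support a modest association: people with multiple sclerosis have blood GrimAge roughly nine months higher on average than controls of the same age, not explained by measured smoking or estimated leukocyte composition. Report the three study estimates and the result without the third study. I would expect the direction to hold with a wider interval, although an effect confined to the public-control comparison would undermine it. The finding wouldn't establish a faster ongoing rate of ageing, ageing in other tissues, or whether the difference precedes the disease or follows from it or its treatment.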